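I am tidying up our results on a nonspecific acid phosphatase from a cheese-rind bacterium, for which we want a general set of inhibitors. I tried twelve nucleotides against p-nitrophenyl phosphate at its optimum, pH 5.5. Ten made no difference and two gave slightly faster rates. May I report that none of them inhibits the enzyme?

Not yet, because a ligand that stimulates at the acidic optimum can inhibit at pH 8. Assay all twelve side by side at pH 5.5 and in Tris at pH 8, giving the slower reactions longer while they remain linear. Quench with NaOH, read at 405 nm, subtract blanks, and compare each rate with the vehicle control at that same pH. Keep anything that reproducibly inhibits in either buffer. Such reversals are little studied, so yours may all stay negative, but reject a nucleotide only once it has failed in both.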